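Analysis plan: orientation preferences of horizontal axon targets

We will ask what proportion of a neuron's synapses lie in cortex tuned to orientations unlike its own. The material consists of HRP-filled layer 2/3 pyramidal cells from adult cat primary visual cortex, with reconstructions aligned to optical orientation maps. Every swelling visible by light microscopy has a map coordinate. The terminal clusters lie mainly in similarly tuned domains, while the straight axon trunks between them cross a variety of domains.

Swellings will be converted to expected synapses before orientation is analysed. Almost every cluster swelling is synaptic, but only around half of trunk swellings are, the remainder being mitochondria-containing profiles without vesicles. Since trunks cross dissimilar domains more often, equal weighting would overstate output to those domains.

We will label each swelling as cluster or trunk from branching pattern, with the map hidden, and apply one recorded size threshold. Cluster swellings will receive a weight of 1 and trunk swellings a weight of 0.55. For each cell, the primary outcome will be

F = (Cd + 0.55 × Td) / (C + 0.55 × T),

where C and T are total cluster and trunk counts, and Cd and Td are those in dissimilar domains.

We will repeat the analysis with trunk weights of 0.4 and 0.7 and flag any conclusion that changes. Support for these weights is limited, so, tissue permitting, we will check both compartments in several cells by serial electron microscopy. No further reduction will be made for supposed weakness of trunk synapses.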